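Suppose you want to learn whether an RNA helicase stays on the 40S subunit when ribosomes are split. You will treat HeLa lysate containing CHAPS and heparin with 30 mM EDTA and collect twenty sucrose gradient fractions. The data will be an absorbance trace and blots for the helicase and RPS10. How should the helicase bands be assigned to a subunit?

A band's position reflects the sedimentation of whatever particle currently carries that protein. It therefore marks a subunit only while the protein stays attached. EDTA chelates the magnesium that holds ribosomes together, and in this lysate RPS10 becomes undetectable in the 40S peak and runs near the top. A helicase band matching it would not indicate 40S binding.

The 18S rRNA forms the subunit's core, so it supplies the reference. Fractionate untreated and treated lysate, confirm that polysomes and 80S disappear, and keep all twenty fractions. Locate 18S and 28S in each run, since dissociated subunits sediment more slowly. Blot every fraction beside input, checking for intact rRNA and full-length protein.

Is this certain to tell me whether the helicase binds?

No. It locates the subunits and exposes misleading markers. A helicase that tracks 18S supports binding, but one that moves to the top may still be a binder, since RPS10 moves there too.

Score the helicase against 18S rRNA, and report a shift to the top as inconclusive.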